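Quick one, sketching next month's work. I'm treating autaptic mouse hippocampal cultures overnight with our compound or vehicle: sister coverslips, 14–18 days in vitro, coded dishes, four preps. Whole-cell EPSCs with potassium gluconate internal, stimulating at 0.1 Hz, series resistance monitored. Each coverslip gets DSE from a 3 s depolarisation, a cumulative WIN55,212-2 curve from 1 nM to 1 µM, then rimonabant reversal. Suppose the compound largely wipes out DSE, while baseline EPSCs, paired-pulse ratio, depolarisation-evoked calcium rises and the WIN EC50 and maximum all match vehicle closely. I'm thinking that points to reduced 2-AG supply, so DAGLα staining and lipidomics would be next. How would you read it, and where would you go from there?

Losing DSE could reflect a change anywhere between calcium entry and presynaptic inhibition, and the proposed controls would narrow that considerably. Matching baseline EPSCs and paired-pulse ratios argue against altered release probability or occlusion by tonic cannabinoid signalling. Matching calcium rises make a failed trigger unlikely. Receptor loss could hide behind a normal maximum for an efficacious agonist, but it should generally shift the EC50, so the full curve largely answers that concern.

What remains is whether WIN55,212-2 can stand in for the natural messenger. It is a stable synthetic aminoalkylindole, whereas DSE depends on 2-AG, a rapidly metabolised lipid that engages CB1 differently. Allosteric effects at CB1 can depend strongly on the agonist, so a compound could suppress responses to 2-AG while leaving WIN responses nearly intact. Whether WIN is spared in this way is disputed, with findings varying between laboratories. A lipophilic compound could also persist in membranes after overnight treatment. Rimonabant reversal would confirm that WIN acts through CB1, without showing that the receptor still responds normally to 2-AG. Faster breakdown by monoacylglycerol lipase would likewise be invisible to WIN.

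The proposed follow-up would not separate these possibilities cleanly. DAGLα staining reports abundance and location rather than activity, and bulk lipid measurements may miss the small, transient pool behind DSE. Normal results would therefore be ambiguous.

The result would fairly securely show preserved CB1 signalling to WIN, but attributing it to reduced supply risks missing a selective loss of 2-AG responsiveness. One addition should come before staining and lipidomics: a concentration–response curve to freshly prepared 2-AG, including submaximal concentrations, on treated and vehicle sister coverslips not exposed to WIN or rimonabant. If the curves match while DSE is lost, reduced production or delivery becomes the likely explanation and the planned work is justified. If the treated response is weaker, attention should turn first to agonist-selective receptor modulation or faster clearance.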